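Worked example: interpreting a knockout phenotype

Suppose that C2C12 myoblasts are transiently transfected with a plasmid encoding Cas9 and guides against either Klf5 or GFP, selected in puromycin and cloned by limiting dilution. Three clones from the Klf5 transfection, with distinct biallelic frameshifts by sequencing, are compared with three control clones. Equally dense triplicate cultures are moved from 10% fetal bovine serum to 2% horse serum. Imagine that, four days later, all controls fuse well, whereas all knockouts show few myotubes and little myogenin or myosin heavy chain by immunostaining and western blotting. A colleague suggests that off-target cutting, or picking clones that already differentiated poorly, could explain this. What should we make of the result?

Your colleague's alternatives enter at different points, so it helps to follow the cells from transfection to the blot.

First, Cas9 could cut somewhere besides Klf5. The distinct frameshifts show that your clones arose independently, so they aren't siblings sharing one accident. A shared guide could still hit the same unintended site repeatedly, but that site would have to matter for differentiation and be disabled, probably on every copy, in all three clones during transient expression. That is possible, but unlikely with reasonably specific guides.

Next, selection and limiting dilution leave most of the population behind, and individual C2C12 clones do vary in their ability to fuse. However, your controls passed through the same bottleneck and all fused well. If poor clones arise independently of genotype, the chance of drawing three poor knockouts and three good controls is at most 1 in 64, reached when half of all clones are poor. Clonal variation could affect the apparent severity, but is a weak explanation for this clean split.

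The cells then enter low serum at equal density, which removes unequal starting confluence as an explanation. From there, they can stay undifferentiated, differentiate without fusing, or form myotubes. Cells that merely failed to fuse would still accumulate myogenin and myosin heavy chain. Yours have little of either, both in place by staining and after extraction by blotting, so the defect appears to lie at or before myogenin induction.

You should read this as good evidence that Klf5 is needed for normal C2C12 differentiation under these conditions. Neither objection is likely to account for it. Restoring Klf5 would strengthen the attribution, and a later time point would distinguish a block from a long delay, but the present conclusion is reasonable as it stands.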